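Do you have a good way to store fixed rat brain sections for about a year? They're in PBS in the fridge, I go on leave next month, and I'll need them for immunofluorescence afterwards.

Move them into cryoprotectant and store them at −20°C. Free-floating sections keep for years this way, with good preservation of most antigens.

A standard recipe is 30% ethylene glycol and 30% glycerol by volume in phosphate buffer. For one liter, mix 300 mL of each with 400 mL of 0.1 M phosphate buffer, pH 7.4. It stays liquid at −20°C, so ice doesn't damage the tissue.

- Transfer the sections soon, since plain PBS allows microbial growth.
- Submerge them in a generous volume, about 2 mL per small series, and let them equilibrate overnight at 4°C.
- Use screw-cap tubes or well-sealed plates, kept dark in a freezer without automatic defrost.
- When you return, bring them to room temperature and wash in PBS four to six times for 10 minutes each before blocking. Stain a few spare sections first.

If freezer space is unavailable, PBS with 0.02 to 0.05% sodium azide at 4°C often works for a year, although drying out and loss of sensitive antigens are greater risks. Avoid storing them in fixative, which masks epitopes and raises autofluorescence.

Before you go, use solvent-resistant labels and give a colleague the box location in case the freezer fails.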